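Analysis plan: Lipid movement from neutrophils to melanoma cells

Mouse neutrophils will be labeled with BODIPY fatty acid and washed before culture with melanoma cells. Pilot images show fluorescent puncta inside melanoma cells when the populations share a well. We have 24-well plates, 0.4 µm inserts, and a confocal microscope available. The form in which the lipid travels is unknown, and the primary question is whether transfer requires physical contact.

The primary comparison will pair inserts with unfiltered conditioned medium at equal donor-to-recipient ratios. Inserts alone could falsely indicate contact dependence, because their pores may exclude large vesicles and released droplets.

Medium will be harvested after washed neutrophils have spent about 24 hours without dye. Following five minutes at 300 × g, it will be checked for remaining cells and applied fresh, floating lipid included, at 500 µL per well. Confocal stacks at 6 and 24 hours will establish internal uptake.

A portion filtered at 0.4 µm will give the fractional loss, 1 − (filtered / unfiltered), after background correction. The last donor wash will control for residual dye, and filtered albumin-bound probe will control for membrane binding.

Signal by both routes will mean that contact is dispensable and some carriers are small. Signal from unfiltered medium alone will also mean that contact is dispensable, with large carriers remaining a hypothesis until isolated and imaged. Two negative routes will prompt comparison with direct co-culture before any suggestion of contact dependence.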